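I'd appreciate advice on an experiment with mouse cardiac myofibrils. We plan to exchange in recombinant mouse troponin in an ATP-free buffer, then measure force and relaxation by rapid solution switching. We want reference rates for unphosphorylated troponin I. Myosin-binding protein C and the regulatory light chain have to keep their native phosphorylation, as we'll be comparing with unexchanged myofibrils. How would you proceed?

Measure troponin I phosphorylation before calling those rates unphosphorylated. Exchange can leave considerable phosphate in cardiac preparations, and ATP-free exchange in mouse remains an open question.

Run a Phos-tag Western of your recombinant protein and of myofibrils before exchange, afterward and following a mock run. Calculate mol Pi/mol from the bands as (1P + 2 × 2P)/(0P + 1P + 2P). Leave out the usual remedy, lambda phosphatase, which would strip the proteins you need preserved. If both exchanged samples read low, proceed. Otherwise, report your rates at the phosphorylation level you measured.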